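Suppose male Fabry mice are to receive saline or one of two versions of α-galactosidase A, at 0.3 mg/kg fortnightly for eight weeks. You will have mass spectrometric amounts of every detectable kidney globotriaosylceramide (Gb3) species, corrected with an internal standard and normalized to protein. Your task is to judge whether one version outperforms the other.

**1. What should you expect treatment to do to kidney Gb3?**

Non-hydroxylated Gb3 will fall, while species carrying one or two extra hydroxyls will stay essentially at control levels. Roughly half the total will remain. The evidence is limited and the cause is unknown, but the pattern holds across chain lengths and unsaturation.

**2. Why would similar totals fail to show that the versions are equivalent?**

Both totals contain the same unchanged pool, which drags their ratio toward one. Imagine 100 units, of which 50 never respond. Leaving 4 or 12 of the other 50 is a threefold difference, yet the totals are 54 and 62.

**3. How should you make the comparison?**

For each mouse, sum the species with zero, one and two extra hydroxyls separately. Report each sum and the total as a percentage of its saline mean. Better discrimination between real enzymes is not guaranteed, but if the hydroxylated pool is large and unchanged, first try judging the versions on the non-hydroxylated sum, with the total shown too.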